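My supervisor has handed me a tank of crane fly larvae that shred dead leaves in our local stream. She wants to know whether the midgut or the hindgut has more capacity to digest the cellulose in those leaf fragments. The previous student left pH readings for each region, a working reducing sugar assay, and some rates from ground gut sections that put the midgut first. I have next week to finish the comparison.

Leaf fragments are solid, so I need to ask which enzymes can physically reach them. In the midgut they travel inside the peritrophic membrane. Grinding a section mixes in epithelial enzymes that probably see only dissolved products. If most midgut cellulase is in the tissue and most hindgut cellulase is in the contents, the old ranking could be backward however I normalize it. My effort should go into getting the contents out cleanly.

I will start by weighing the larvae, pairing them if one gives too little material. The midgut and the front and rear hindgut will each get a dish containing about 100 µL of cold buffer at the recorded luminal pH. I will cut along each piece, open the midgut membrane, and coax out the leaf material by rinsing alone. Scraping would contaminate it with the very cells I want to exclude. The rinse and all fragments will share a tube, and the emptied wall will get its own.

After that I can sonicate, spin for 10 minutes at 4°C and 20,000 × g, and collect the supernatants. Enzyme may stick to the leaves, so I will wash the pellets in protease inhibitor solution, give them 10 minutes in mild lysis detergent on ice, and clarify. Both extracts go onto microcrystalline cellulose at their region's pH, with corresponding blanks.

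Activity per gram will be µmol reducing sugar per minute, times extract volume over assayed volume, over the combined larval mass. I will total the two extracts and then the two hindgut parts. Within each replicate, the comparison is lumen against lumen, with walls and individual compartments tabulated alongside.

Extra larvae will provide intact sections to check that my fractions add up. The concern rests on slim evidence from beetles, so I will calculate each region's luminal percentage. If the percentages are close, the student's ranking was adequate.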